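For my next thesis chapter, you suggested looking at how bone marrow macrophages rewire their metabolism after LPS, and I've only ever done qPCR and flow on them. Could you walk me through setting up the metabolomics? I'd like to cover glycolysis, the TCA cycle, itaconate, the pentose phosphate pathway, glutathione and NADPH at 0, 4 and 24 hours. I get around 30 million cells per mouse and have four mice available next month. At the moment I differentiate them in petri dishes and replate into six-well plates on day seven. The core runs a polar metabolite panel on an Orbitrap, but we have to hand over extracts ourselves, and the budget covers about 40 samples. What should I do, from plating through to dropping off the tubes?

I'd run four mice at three time points in triplicate wells, giving 36 samples plus two cell-free extraction blanks and two pooled QCs. Keep the mice separate, since they are your biological replicates. First confirm that the core detects NADPH and sugar phosphates and accepts the solvent below.

On day seven, plate 1 million cells per well and rest them overnight, using separate plates for each time point. Add spare wells for cell counts and a practice extraction. Give everything fresh medium with M-CSF, then add 100 ng/mL LPS 24 and 4 hours before a common harvest, so the untreated cells match in culture age. Use 3 mL per well, because activated cells consume glucose quickly.

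Make 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid, using LC-MS grade solvents and the core's internal standards, and chill it to -20°C. This preserves NADPH better than 80% methanol, which is fine if you drop the redox measurements. Working one plate at a time, aspirate, rinse for a few seconds with warm saline, aspirate completely and add 500 µL of solvent on ice. Don't detach the cells first.

Scrape, transfer to cold tubes and neutralize within about three minutes with 44 µL of 15% ammonium bicarbonate, since acid gradually destroys NADPH. Let the fizzing stop before capping. Chill for 20 minutes, spin at 16,000 g for 10 minutes at 4°C and collect equal volumes of supernatant. Pool a little of each for the QCs, and keep the pellets for protein normalization. Glutathione oxidizes easily, so a reliable GSH/GSSG ratio needs separate N-ethylmaleimide-treated wells, which could replace your third replicate.

A general panel can get even the direction of an NADP(H) change wrong, probably because losses differ between groups. Unless the core has validated both forms in similar samples, trade some replicate wells for targeted NADP+ and NADPH measurement against fresh standards. Spike each separately into the solvent for spare untreated and LPS wells to check that recovery matches, and compare any change with your pentose phosphate intermediates.

Deliver the NADP(H) extracts cold for a run on harvest day. Store the rest at -80°C without drying, and deliver them on dry ice for a randomized run, ideally within a day or two. Before submitting, confirm activation by Il1b or Acod1 qPCR on spare wells, using the practice round for the same-day samples. Itaconate should rise strongly by 24 hours, which makes a handy positive control.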